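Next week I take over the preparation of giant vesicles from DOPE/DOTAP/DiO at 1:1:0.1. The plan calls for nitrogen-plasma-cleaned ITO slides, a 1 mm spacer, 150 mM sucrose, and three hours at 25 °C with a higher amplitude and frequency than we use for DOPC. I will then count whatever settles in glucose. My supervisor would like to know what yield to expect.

The plan takes care over the charged lipid, but its temperature seems to have been chosen as though the fluorescent ingredient were not there. A component present at several percent can shift the boundary between one structure and another. Being above the melting point then guarantees mobile molecules, without guaranteeing layers that can peel away from each other.

Without DiO, these two lipids would be lamellar anywhere from 4 to 60 °C. With nearly 5 mol% of it, bridges between bilayers can appear by 20 °C, and my film would sit five degrees above that. The bridges are the probable obstacle, although that link is inferred. The practical outcome is clearer: I should expect essentially no usable vesicles, and at most a few multivesicular objects that never settle. I could easily misread that as a fault in the glass, or as a need for still more voltage.

I will tell my supervisor that the yield as planned is about zero, and propose swelling where all three components together are lamellar. The slides, spacer and sucrose can stay, but the chamber must spend its three hours at 3 ± 1 °C. I will tune the amplitude upward from the DOPC value at that temperature, noting both number and diameter. Counting can still be done at 20 °C, after 30 minutes of settling.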